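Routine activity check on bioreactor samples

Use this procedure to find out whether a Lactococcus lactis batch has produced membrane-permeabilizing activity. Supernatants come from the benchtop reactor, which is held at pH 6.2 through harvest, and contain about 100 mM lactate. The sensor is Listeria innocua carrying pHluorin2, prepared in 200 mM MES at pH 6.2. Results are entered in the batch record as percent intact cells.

Lactate-rich samples can erase the reporter's excitation peaks when they are around pH 4–4.5. These already match the assay pH, so use them without adjustment.

1. Mix supernatant and sensor equally, and allow 30 minutes for permeabilization.
2. Include sterile medium and 10 µg/mL nisin to mark 100% and 0% intact.
3. Take the usual fluorescence readings and calculate F400/F480, which falls as cells become leaky.
4. Scale the ratio linearly between the controls and record it. Lactate at this level and pH should not harm the sensor, so read a drop as membrane damage.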